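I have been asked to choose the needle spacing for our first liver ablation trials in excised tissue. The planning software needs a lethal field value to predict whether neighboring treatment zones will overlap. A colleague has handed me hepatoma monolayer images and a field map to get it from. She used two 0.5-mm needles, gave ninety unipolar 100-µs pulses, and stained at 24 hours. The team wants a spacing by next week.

I should remeasure before choosing any spacing, using a 1.2-mm cathode and staining at 2–4 hours. These long pulses can blanket a thin cathode with bubbles, distorting the field unpredictably at both needles. Overnight detachment and regrowth can also shrink lesions, inflating the threshold and understating ablation coverage. I'll multiply the applied voltage by the newly simulated field per volt at the thin anode's lesion border. Experience elsewhere is mixed, so I'll watch for gas and compare staining times. The resulting spacing stays provisional until validated in tissue.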